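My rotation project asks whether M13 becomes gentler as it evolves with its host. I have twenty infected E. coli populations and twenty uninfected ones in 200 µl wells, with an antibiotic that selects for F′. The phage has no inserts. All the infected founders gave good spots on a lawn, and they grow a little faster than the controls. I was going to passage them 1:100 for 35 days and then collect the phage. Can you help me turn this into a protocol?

Make one important change, which is to add about 1% uninfected ancestral cells whenever you passage. Otherwise, most of your populations may have no phage to collect on day 35. Neither the growth advantage nor the antibiotic ensures that M13 stays. Long-infected cells hold fewer phage genomes and can produce uninfected daughters, which is the probable route to loss, although resistance has not been ruled out. New susceptible cells probably keep production going through fresh infections.

1. Each evening, inoculate the uninfected ancestor from frozen stock into your experimental medium. Do not passage this culture, or it will evolve too.
2. Next morning, measure the densities and dilute the ancestor 1:100.
3. Fill each new well with 196 µl of medium, 2 µl of the preceding whole culture and 2 µl of diluted ancestor. Do this for the controls as well, so that gene flow is matched.
4. Calculate the added fraction as A/(A + E), with A being volume times density for the diluted ancestor and E the same product for the transferred culture. Adjust the dilution to stay near 0.01. This is a workable value rather than a proven optimum, but very large additions would swamp host evolution.
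5. At passages 5, 10 and so on through 35, filter samples from all forty populations. Spot 2 µl of each on a 0.7% agar overlay seeded with ancestor. Growth curves cannot replace this step, because fast growth can persist without phage.
6. Read a positive as evidence of production only, without inferring the proportion infected. A positive control well indicates cross-contamination. Test negative populations by PCR for phage genes, since defective or integrated genomes can remain.
7. To measure gentleness, infect the ancestor with evolved and original phage and compare growth. A phage that seems mild in its own hosts may still harm the ancestor.

Your conclusions will apply to a regime that includes horizontal transmission. If you later want to test predominantly vertical transmission, omit the added cells in that arm and start extra replicates to allow for losses.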